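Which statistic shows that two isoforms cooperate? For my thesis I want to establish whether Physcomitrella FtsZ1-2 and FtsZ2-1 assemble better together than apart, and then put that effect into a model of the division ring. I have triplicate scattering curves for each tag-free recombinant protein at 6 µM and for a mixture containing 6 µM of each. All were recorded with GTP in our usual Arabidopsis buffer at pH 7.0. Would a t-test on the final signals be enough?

No test on these curves can establish cooperation, because at pH 7.0 you may be comparing amounts of aggregate. Unlike Arabidopsis FtsZs, your two proteins are poorly soluble at neutrality. Extra KCl will not rescue them, as that also precipitates them.

Prepare fresh protein in glycine buffer at pH 9.5, with glycerol and modest KCl. Then collect new curves at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, made with KOH to exclude inhibitory sodium. Trigger assembly with 5 mM GTP and monitor 350 nm. The recipe rests on sparse evidence, so include reactions without GTP and inspect both sets by electron microscopy.

Match total protein as well, since your mixture currently has double. Compare 3.75 µM of each with 7.5 µM of either alone, using independent preparations. Differences in lag time, with confidence intervals, are easier to interpret than final signals because the isoforms scatter unequally. In your ring model, treat any transfer of pH 10 kinetics to the chloroplast as an assumption.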